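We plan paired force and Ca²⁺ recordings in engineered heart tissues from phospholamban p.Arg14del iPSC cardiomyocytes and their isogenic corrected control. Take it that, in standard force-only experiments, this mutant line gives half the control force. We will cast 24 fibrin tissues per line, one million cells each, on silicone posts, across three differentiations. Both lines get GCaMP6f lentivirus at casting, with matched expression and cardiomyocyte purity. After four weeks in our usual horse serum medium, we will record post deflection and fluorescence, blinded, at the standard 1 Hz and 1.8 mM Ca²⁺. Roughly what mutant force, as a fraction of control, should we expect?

Our starting figure is one half, but it comes from force-only experiments, so we need to ask whether these will be the same tissues. The medium, pacing and bath calcium are standard, which gives us no reason to expect a shift from those. Unequal cardiomyocyte content could distort the ratio, but purity is matched, and three differentiations should soften the effect of an odd batch. Lentiviral stress might weaken both lines, though that should largely cancel.

It is tempting to say that GCaMP6f cancels too. However, it is a calmodulin-based calcium buffer, and we are expressing it from casting through four weeks of maturation. Matched expression gives us equal amounts of buffer, which need not have equal consequences when one line has a calcium-handling disease. In the control, we would expect it to trim the transient and leave force unchanged or slightly lower.

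In the mutant, the direction depends on why force is low. If altered phospholamban simply starves the sarcoplasmic reticulum of calcium, extra buffering could preserve or widen the gap. But immature cardiomyocytes draw much of their activating calcium across the sarcolemma, so slower uptake alone is an unconvincing explanation for losing half the force. More plausibly, much of the deficit accumulates as disturbed calcium cycling stresses the endoplasmic reticulum and mitochondria. A buffer present throughout could damp irregular release and relieve that injury, while the control has little to gain. Our sensor would then be treating the phenotype we want it to report.

We should therefore expect mutant force of roughly 0.8 to 0.9 of control, possibly indistinguishable from it. We are moderately confident that the gap will narrow and less sure how far, since that depends on sensor concentration. To keep such a result interpretable, we will cast a few additional tissues without GCaMP6f from both lines in each differentiation and measure their force alongside, expecting those to stay near one half.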